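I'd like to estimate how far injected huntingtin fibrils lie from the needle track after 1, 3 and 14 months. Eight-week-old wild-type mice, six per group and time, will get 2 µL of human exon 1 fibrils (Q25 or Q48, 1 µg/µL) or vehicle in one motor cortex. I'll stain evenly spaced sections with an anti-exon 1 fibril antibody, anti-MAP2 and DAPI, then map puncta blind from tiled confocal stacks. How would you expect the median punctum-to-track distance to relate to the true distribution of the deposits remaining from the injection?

Let's start with what we count as a punctum. Could the antibody be showing us the mouse's own huntingtin? To move a median, those spots would have to make up a sizeable share of the count. Wild-type mouse huntingtin has only seven glutamines in its repeat and is mostly soluble, so we'd expect diffuse staining at most. Age-matched vehicle brains will reveal any punctate background, including lipofuscin at 14 months. They cannot exclude recruitment of mouse protein by the fibrils, but extensive new aggregation of that short, full-length protein is unlikely.

Next, we lose tiny fragments below detection, and crowded deposits near the track may merge. These errors probably pull in opposite directions, and are unlikely to dominate if we keep the images unsaturated. They do mean that we are describing resolvable deposits, without weighting by protein mass.

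So we should expect the median to be a reasonable estimate of the true median distance of detectable remaining deposits, provided we cover their full extent and include the separation between sections. We'd report it per mouse alongside punctum counts, because clearance near the track can raise the median without further movement. If late counts fall to vehicle levels, we report no detectable deposits instead of a distance.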